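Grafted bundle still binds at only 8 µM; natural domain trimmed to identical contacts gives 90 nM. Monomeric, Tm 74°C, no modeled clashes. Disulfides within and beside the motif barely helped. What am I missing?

My best bet is that the bundle holds the motif in slightly the wrong shape. Your 90-fold gap is only about 2.7 kcal/mol, which a small shift in backbone or side-chain angle can cost. A high Tm says little about that geometry, and local disulfides can leave the helices shifted or splayed.

Try a scaffold-only disulfide joining the far ends of the two helices carrying the motif. Helices are stiff, so this can reposition the motif, sometimes gaining tenfold or more, though it isn't assured. Pick two or three pairs with Cβ separations of 3.5 to 4.5 Å and χ3 near ±90°, exclude disulfide-linked dimers, and rank by KD and off-rate alongside the parent.

Meanwhile, predict the unbound design without templates, superimpose it on the bound natural motif, and inspect the junctions and any lost supporting residues. Then restore that support, shift the attachment points, or add or remove a residue at each junction.

Next is interference from the scaffold, since clash checks miss charge repulsion, buried polar groups and unmodeled glycans. Measure both binders at 150 and 500 mM NaCl. If the gap narrows in high salt, redesign the charges facing the target. Otherwise, try trimming the nearest bulky scaffold residues.

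The most informative experiment is to make the same four or five contact alanine mutations in both proteins. A hotspot that matters only in the natural domain shows where the graft is misaligned, while similar penalties throughout point toward scaffold interference or overall strain. Check intact mass too, in case the motif is clipped.

If a dozen variants give nothing, build new scaffolds around the bound motif and its supporting residues, or randomize the junctions and neighboring positions and select by display.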